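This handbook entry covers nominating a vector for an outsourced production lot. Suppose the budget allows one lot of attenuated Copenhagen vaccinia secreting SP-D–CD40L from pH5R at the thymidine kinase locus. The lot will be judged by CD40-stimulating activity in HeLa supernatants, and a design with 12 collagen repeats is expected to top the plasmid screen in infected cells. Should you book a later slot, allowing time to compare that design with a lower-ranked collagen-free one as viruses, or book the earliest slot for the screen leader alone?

Book the later slot, because the screen leader is likely to make the weaker lot.

1. Treat the screen as proof of receptor activation. In this system, fusions with the 12-repeat segment G79–P114 win after transfection but give much less active supernatant as viruses. They yield less protein, for reasons still unresolved.
2. Make both recombinants in parallel, so that the comparison adds little delay. The collagen-free insert runs from a signal peptide through human SP-D A21–S45 and D223–E252 to a 12-residue glycine–serine linker and then the CD40L ectodomain. It avoids the collagen design's low yield.
3. Infect equally seeded HeLa cultures at 0.1 infectious units per cell, in equal volumes, so that handling does not decide the outcome.
4. Assay supernatant activity at 48 hours, since activity is what the lot will be judged on. Immunoblot the same samples to see how much fusion was secreted.
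5. Send the manufacturer the recombinant with the higher supernatant activity, whatever its place in the plasmid ranking.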